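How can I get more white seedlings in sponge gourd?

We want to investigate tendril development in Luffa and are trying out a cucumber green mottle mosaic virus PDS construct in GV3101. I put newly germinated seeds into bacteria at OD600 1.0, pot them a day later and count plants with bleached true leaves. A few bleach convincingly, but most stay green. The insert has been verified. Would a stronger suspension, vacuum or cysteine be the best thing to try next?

Try a weaker suspension first. An OD600 of about 1.0 is a convention from leaf infiltration. When germinated seeds stay in Agrobacterium for many hours, silencing often peaks at less than half that density, and going too high can reduce success severalfold. Overload may stress the seedlings or trigger defences, although neither explanation is proven.

A sensible first guess for cucurbits is 0.4. Support for that exact value is thin and it may not transfer to Luffa, so check it as follows.

1. Culture the PDS and empty-vector strains for about 24 hours at 28°C with the appropriate antibiotics.
2. Pellet the cells and resuspend them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
3. Prepare both strains at OD600 0.2, 0.4, 0.6, 0.8 and 1.0. Multiply the final volume by the desired OD600 and divide by the stock OD600 to get the stock volume. With a stock at 2.0, baths of 30 mL need 3, 6, 9, 12 and 15 mL, made up with buffer.
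4. Divide evenly germinated seeds into replicate batches, soak them all for one day, and sow. Omit vacuum, wounding, surfactant and cysteine, because soaking alone can be enough.
5. Record survival and inspect the true leaves. Melon is scored at about two weeks and bottle gourd at about three, so look at both times and allow longer if necessary.
6. Compare each batch with its empty-vector counterpart. Long, heavy inoculation can produce symptoms that resemble bleaching.
7. Divide usable silenced seedlings by seeds treated, and adopt the density with the highest value. Dividing by survivors would hide your losses.
8. Run RT-qPCR on the tissue you care about, at the age you will examine it. The share of white plants does not tell you how far a transcript has fallen.

Consider harsher delivery only if the best density still gives too few plants. If you change the delivery method or cultivar, titrate again, as some systems favour 0.5 to 0.8 or tolerate a wide range.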